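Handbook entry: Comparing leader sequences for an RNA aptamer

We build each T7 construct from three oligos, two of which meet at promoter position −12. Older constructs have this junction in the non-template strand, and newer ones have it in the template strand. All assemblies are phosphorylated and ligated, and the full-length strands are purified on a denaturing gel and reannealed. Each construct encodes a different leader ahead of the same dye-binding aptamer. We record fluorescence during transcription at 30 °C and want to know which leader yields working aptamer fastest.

Compare all the constructs directly by their early fluorescence slopes.

The position of the junction matters when oligos are left unligated. A nick at −12 in the non-template strand can roughly double response times at 30 °C, whereas a template-strand nick behaves much like an intact promoter. In a mixed, unligated set, a good leader could therefore look poor because of how it was assembled. Our constructs are ligated and purified as full-length strands, so no nick remains. Old and new constructs need no rebuilding or correction.

1. Quantify each duplex and dilute all of them to the same concentration, such as 50 nM in the reaction. Unequal DNA input would change the rate regardless of the leader.
2. Prepare one master mix of buffer, nucleotides, dye and polymerase. Enzyme activity varies between batches, so every construct should receive the same mix.
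3. Set up three wells per construct, along with wells lacking DNA. The replicates show pipetting scatter, and the blanks give the background from free dye.
4. Warm the plate and the mix to 30 °C, start the reactions together and read every minute. Prewarming keeps temperature drift out of the early readings.
5. Subtract the blank and fit a line to the early, straight part of each trace, after any lag. Late readings are less useful because a saturated signal hides differences in rate.
6. Divide each slope by that of a reference construct on the same plate. This makes plates from different days easier to compare.
7. Rank the leaders by relative slope, and repeat close calls with fresh DNA dilutions. A gap smaller than the replicate scatter does not justify a choice.

Take the leader with the highest reproducible slope. That slope reflects both transcription and folding, which suits a search for the fastest supply of working aptamer.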